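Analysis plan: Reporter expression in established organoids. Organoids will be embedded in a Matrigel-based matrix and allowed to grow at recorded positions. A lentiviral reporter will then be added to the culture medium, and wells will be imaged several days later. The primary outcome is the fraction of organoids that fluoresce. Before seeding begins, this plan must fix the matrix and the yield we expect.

We will embed in Matrigel mixed 1:1 with packed 0.5 wt% alginate microgels, because set Matrigel alone permits almost no transduction. We will provisionally assume 80–90% positive organoids. We will not estimate yield from pure Matrigel or published bulk alginate pore sizes, since that reasoning underestimates it more than tenfold. Evidence is limited to one organoid type and one reporter, so a pilot with pure Matrigel, suspension-transduced and vector-free controls will supply the final value. Labeled cells per organoid will be reported separately, because positive organoids may be only partly labeled.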